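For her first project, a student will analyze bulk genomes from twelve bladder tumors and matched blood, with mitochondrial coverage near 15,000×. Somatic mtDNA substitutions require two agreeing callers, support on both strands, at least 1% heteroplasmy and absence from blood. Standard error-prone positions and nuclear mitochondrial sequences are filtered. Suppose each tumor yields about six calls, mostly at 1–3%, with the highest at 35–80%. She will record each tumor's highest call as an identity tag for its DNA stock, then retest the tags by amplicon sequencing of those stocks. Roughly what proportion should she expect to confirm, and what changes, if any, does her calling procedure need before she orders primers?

The retest will register whether a given base is present in a sizable share of molecules amplified from the same DNA stock. Only each tumor's highest call is being tested, so I care about twelve variants at 35–80%, however unreliable the calls at 1–3% might be.

At 15,000×, each tag has roughly 5,000 to 12,000 supporting reads. Sequencing error, oxidative damage and index hopping can produce calls near the threshold, but I cannot plausibly get those fractions from them, particularly on both strands and with error-prone positions removed.

Nuclear copies of mitochondrial sequence could give convincing reads, including from an insertion the filter missed. However, a nuclear copy contributes on the order of nuclear coverage, typically tens of reads, which falls far short of thousands. An inherited variant should generally appear in blood, and one that expanded from an undetectable level would still be present in the tumor stock and usable as a tag. Another person's DNA could give high fractions, but a mismatched blood sample or heavy contamination would usually produce dozens of calls at similar levels, unlike six mostly faint ones.

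Could a real tag go missing? She is sampling the same stocks, so regional tumor heterogeneity and drift do not apply, and mitochondrial templates are far too abundant for chance dropout. Ordinary mitochondrial primer design should suffice, since modest amplification bias would shift a 35% variant without erasing it.

I would expect essentially all of them to confirm, most likely twelve of twelve. The false-positive risk lies in low-level calls she is not using, so she can leave the calling procedure as it is and order the primers.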